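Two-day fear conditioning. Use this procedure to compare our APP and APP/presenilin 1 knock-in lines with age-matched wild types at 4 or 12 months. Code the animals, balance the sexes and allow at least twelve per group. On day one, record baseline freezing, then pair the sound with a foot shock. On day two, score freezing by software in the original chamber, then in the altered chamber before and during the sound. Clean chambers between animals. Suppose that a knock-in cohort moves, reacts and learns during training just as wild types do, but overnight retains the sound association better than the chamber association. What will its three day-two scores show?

If I am one of these knock-in mice, I spend my first minutes exploring a new chamber and taking in its floor, walls and smell. Then a sound comes, followed by a shock. Might it hurt me more or less than it hurts a wild type? The difference would have to be large enough to change what I learn, yet I react and acquire freezing just as they do. A weaker shock experience could affect chamber learning more than sound learning, but nothing in my training suggests one, so pain sensitivity is an unlikely explanation.

Back in my home cage, the immediate alarm subsides and the memories consolidate. Overnight, I keep the sound association better than the chamber association. The next day, being carried and handled arouses me, as it does the controls. In the original chamber, the surroundings only weakly remind me of the shock, so I freeze some of the time and otherwise explore.

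Then I am moved again. Could leftover fear make me freeze in the altered chamber and obscure my response to the sound? It would have to hold me near the ceiling, which is unlikely after an unshocked test that only weakly frightened me. The chamber is cleaned and different, and my score before the sound measures any carryover. I have not heard the sound since training, so that association has had no chance to extinguish. When it plays, I stop moving.

I would therefore expect reduced freezing in the original chamber relative to wild types, though probably above the day-one baseline. Freezing in the altered chamber before the sound should be low and similar to theirs. During the sound it should rise sharply, reaching about the wild-type level if that memory is fully retained. This pattern indicates weaker contextual memory with relatively spared cued memory.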